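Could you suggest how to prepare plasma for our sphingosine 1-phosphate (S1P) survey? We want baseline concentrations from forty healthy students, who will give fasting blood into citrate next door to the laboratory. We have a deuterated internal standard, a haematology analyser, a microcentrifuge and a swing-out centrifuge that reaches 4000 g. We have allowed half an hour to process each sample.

Your equipment and timetable would let you run the separation flat out. Be wary whenever a setting is picked because it is the maximum, since quality often crests earlier, where competing processes are still minor. Bacteria driven hard to make the fluorescent protein smURFP, for instance, turn out mostly unpigmented chains, probably because pigment synthesis cannot keep pace.

In your tubes, spinning first lowers S1P by taking out the platelets that store it. Further force packs the red cells, another store, and may release some from them. Your baseline would then be a little high, however clean the plasma looked.

So S1P can fall and then rise as the spin intensifies. It is much higher after 300 g for 15 minutes, lowest after 1000–2000 g for 10 minutes if platelets are cleared, and sometimes slightly higher again after 2000 g or more for 20 minutes.

Spin immediately at 1500 g for 10 minutes and count platelets. If they are plentiful, give the separated plasma 10 minutes at 15,000 g before freezing. Not every laboratory finds this pattern, so compare moderate and hard spins on a few divided samples, then use one procedure for all forty students.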